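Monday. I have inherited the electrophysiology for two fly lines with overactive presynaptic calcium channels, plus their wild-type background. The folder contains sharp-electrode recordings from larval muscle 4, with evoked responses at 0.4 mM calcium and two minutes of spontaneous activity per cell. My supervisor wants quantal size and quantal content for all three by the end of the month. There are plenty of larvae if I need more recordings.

First I must find, for each line separately, a calcium level at which about four stimuli in five release nothing. About nine successes in ten should then be single vesicles. The spontaneous records cannot promise that. Minis in such mutants can remain oversized even when tetrodotoxin or calcium-free saline has silenced the giants, probably because vesicles fuse together in time.

I will begin near 0.14 mM without tetrodotoxin, expecting the mutants to need 0.1 mM or less. Around 500 stimuli, well above threshold, should give 100 responses at the right latency. The center of the first nonzero peak in their amplitude histogram is my q.

With V as the mean response at 0.4 mM and D as reversal minus resting potential, quantal content is V/[q(1 − V/D)]. I need similar resting potentials and input resistances in both salines.

Support for multivesicular minis is indirect, so I cannot assume either line has normal quanta. I will drop calcium further and see whether the peak stays still. If it remains above control minis, the quanta may really be larger.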